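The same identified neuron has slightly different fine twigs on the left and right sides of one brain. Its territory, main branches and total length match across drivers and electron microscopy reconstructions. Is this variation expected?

Yes, this is expected. An identified neuron is stereotyped in its territory and main branches, but its fine twigs grow through partly random extension, retraction and local contact. The left and right copies develop separately, so they differ even with the same genes and rearing. Electron microscopy reconstructions show the same kind of variation between sides and between animals.

Agreement in territory, main branches and total length across drivers and reconstructions is good evidence that you have the same cell type and that your labelling is sound. You can carry on without extra controls.

If you plan to quantify the morphology:

1. Base identity and comparisons on the stable features, such as soma tract, major branches, territory and cable length. Twig counts are noisier and depend on resolution and tracing.
2. Keep imaging and tracing settings the same throughout, and apply one minimum branch length, around 1 to 2 µm for confocal data.
3. Treat the animal as your replicate, either averaging the two sides or including animal as a random effect.

The left and right differences also give you a useful baseline for natural variability when you come to judge a manipulation. For the paper, it is enough to say that the main arbor was stereotyped while terminal branching varied.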